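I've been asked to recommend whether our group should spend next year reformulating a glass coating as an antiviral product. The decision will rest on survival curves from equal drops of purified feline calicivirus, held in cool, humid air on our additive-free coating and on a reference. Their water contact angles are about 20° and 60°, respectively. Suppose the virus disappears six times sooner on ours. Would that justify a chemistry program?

Sixfold would be ordinary. Coated glass with no antiviral agent gives roughly five- to tenfold across those angles under these conditions. The deposits also wouldn't start alike, since a drop covers more of our coating. On plain glass, the same dose of this virus over ten times the area lasts about a fifth as long, while different doses at the same amount per area last about equally long.

I need to see what is left of our advantage at equal coverage. I'll photograph drops against a scale, time their drying, and report concentration × volume / wetted area for each coating. Beside the equal drops, I'll run a set with concentration = target density × footprint / drop volume. If our footprint is twice as large, it gets twice the concentration. I'll also titrate freshly dried deposits to compare recovery.

If matching removes the advantage, these curves give us no reason to fund chemistry. If an advantage remains with equal recovery, we have a drying or material effect worth investigating. I'll recommend holding the budget until that comparison is done.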